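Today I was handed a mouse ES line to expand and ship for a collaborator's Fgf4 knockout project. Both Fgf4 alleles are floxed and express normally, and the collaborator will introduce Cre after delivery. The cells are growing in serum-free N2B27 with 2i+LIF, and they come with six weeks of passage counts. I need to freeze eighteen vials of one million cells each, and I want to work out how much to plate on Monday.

Seeing Fgf4 beside this medium makes me check what I actually have. Null cells can slow badly over long periods in serum-free 2i+LIF, even with MEK inhibited. For those, I would maintain stocks with 10% fetal bovine serum and take it away at least a day before experiments.

My cells have not received Cre, though. Both alleles still work and will do so for as long as I am growing them. The concern depends on losing FGF4, so I have no reason to change their medium.

I will expand them in the normal way. The latest entries in the log give me F, the cells collected divided by the cells plated. For two more passages at the usual interval, I need at least 18,000,000/F^2 cells on Monday. If F comes to 6, that means 500,000, and I would plate about 650,000 to cover losses. I will carry everything forward at the intermediate split, count as always, and freeze while the cultures are still growing actively. The vials will be labeled as floxed and unrecombined.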